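Did it get in, or is it just sitting there? Researchers measuring bacteriophage uptake by mammalian cells face this whenever they break cells open and count. Phage that survived washing on the outside is included, inflating the result. The rarer true entry is, the more any such surface residue distorts a total.

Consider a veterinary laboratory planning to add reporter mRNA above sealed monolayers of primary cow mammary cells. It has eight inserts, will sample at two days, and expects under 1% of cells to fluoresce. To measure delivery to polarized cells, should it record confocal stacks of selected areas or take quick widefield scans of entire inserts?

The scan, like the broken-cell count, yields a total without depth. The residue in this case would be unpolarized cells lodged on the sheet, undetected by leak tests and first in line for the dose. Whether mammary cultures carry enough to matter needs checking, but a handful could make a resistant epithelium appear receptive.

The stacks are the better investment. With nuclei, outlines and junctions stained, and slices at most a micrometre apart, each positive can be inspected in perpendicular cross-sections. Those joined into the junctional network should be recorded apart from those above it. Surface phage can be subtracted, but these upper cells may represent real delivery followed by expulsion. Before discounting them, the laboratory should check undosed inserts for similar cells, earlier samples for positives still in the sheet, and apical washes for those already shed.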